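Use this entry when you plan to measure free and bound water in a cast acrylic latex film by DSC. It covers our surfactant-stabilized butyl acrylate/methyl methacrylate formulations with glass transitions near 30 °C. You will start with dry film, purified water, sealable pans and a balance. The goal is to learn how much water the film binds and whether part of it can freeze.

The film starts dry, and it needs days to take up water. Wetted in the pan and scanned promptly, it gives no freezing bound water peak and a low figure for total bound water.

1. Weigh each piece dry, because total water is calculated from this baseline.
2. Immerse it in excess water for about a week. This step matters most, and heating and cooling in the pan cannot replace it.
3. Weigh companion pieces every day. A week does not always reach equilibrium, so withhold that description if they are still gaining.
4. Reweigh the test piece at loading and seal the pan. The mass gained is its total water.
5. Scan between −60 and 60 °C at 5 °C/min and read the cooling curve. Free water appears near −20 °C and freezing bound water near −45 °C, so stopping at −30 °C misses the latter.
6. Subtract free water from total water, which counts bound water whether it freezes or not.
7. Because the answer depends on contact time, enter the length of the soak next to it.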